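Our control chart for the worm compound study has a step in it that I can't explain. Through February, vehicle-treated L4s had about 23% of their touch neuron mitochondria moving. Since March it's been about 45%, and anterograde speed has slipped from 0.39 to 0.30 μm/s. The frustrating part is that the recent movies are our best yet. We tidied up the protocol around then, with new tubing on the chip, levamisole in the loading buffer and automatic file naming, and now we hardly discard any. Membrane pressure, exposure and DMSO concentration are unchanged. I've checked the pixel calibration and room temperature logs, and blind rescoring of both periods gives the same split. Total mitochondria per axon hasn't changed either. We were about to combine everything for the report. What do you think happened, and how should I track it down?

The levamisole added to the loading buffer is much the likeliest cause. In L4 touch neurons, it can roughly double the moving fraction while slowing anterograde runs, even at unchanged membrane pressure. That fits both of your shifts, and paralysis would also explain your better movies. Don't pool the two periods.

The effect may vary with dose and exposure, so I'd confirm it in this order:

1. Match the step to the date of each protocol change, and check a few automatic filenames against your notes to confirm that they really are vehicle controls.
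2. Split one batch of vehicle-treated L4s between buffer with and without levamisole, using the new tubing type for both and clean chips and lines to prevent carryover. Score about fifteen per group blind, across two or three days. A return to roughly 23% and 0.39 μm/s without drug confirms it.
3. Score usable stretches of the discarded early movies after registration. If they are near 45%, your old exclusions contributed by biasing the baseline downward.
4. If drug-free worms stay high, compare old and new tubing, which could leach something or change the pressure reaching the membrane.

For the report, compare each compound with its concurrent vehicle controls, show the periods separately and state the protocol change. Report moving fraction and speed individually, since they can shift in opposite directions. Normalizing to vehicle may not make the periods equivalent, because levamisole could mask or modify a compound's effect.

If the drug is responsible, return to drug-free loading and retest the key compounds, including promising ones that have looked inactive since March.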